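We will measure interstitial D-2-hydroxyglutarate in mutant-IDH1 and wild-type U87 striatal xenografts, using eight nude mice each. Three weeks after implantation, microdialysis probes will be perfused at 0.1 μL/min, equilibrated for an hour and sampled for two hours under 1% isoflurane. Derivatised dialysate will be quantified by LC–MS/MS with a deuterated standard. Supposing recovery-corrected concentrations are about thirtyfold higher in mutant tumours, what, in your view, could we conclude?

You could conclude that mutant-IDH1 U87 tumours have markedly higher interstitial D-2-hydroxyglutarate than wild-type tumours, by about thirtyfold under these sampling conditions. This supports the view that the metabolite made by the mutant enzyme leaves the tumour cells and accumulates around them, where neighbouring cells would be exposed to it.

The mice are anaesthetised during collection, and isoflurane can alter cerebral blood flow, metabolism and extracellular volume. Such changes might shift concentrations modestly, perhaps by tens of percent as a rough estimate. Both groups receive the same light anaesthesia for the same period, however, so much of any shift would cancel in the ratio. To explain the result, three hours of isoflurane would have to change one group's concentration more than tenfold relative to the other's. That is implausible, whereas mutant IDH1 directly produces this metabolite. Sampling in conscious animals is unnecessary for this conclusion.

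The measurement is well suited to the question. Slow perfusion favours high recovery and yields about 12 μL per mouse, which is sufficient for LC–MS/MS. Recovery correction accounts for incomplete exchange across the membrane, and the deuterated standard corrects for preparation losses and matrix effects. Eight animals per group should comfortably resolve a difference this large.

Report each animal's corrected concentration and the ratio of geometric means with its confidence interval, and state the anaesthetic conditions in the methods.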